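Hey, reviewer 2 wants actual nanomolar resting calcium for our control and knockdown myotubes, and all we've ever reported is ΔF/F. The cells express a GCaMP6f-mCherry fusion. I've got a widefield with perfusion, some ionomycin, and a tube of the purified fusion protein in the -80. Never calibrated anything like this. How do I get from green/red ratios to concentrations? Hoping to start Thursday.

Calibrate in the myotubes with ionomycin. Record background-subtracted resting green/red ratios, then perfuse calcium-free Tyrode's with 5 mM EGTA and 5 µM ionomycin until the ratio plateaus (Rmin, often 10 to 20 minutes). Switch to 10 mM calcium with ionomycin, without EGTA, for Rmax. Calibrate both groups at fixed settings, adding 30 µM BTS to limit contraction.

Calculate Ca = Kd × [(R − Rmin)/(Rmax − R)]^(1/n). Published values are roughly 375 nM and n = 2.3, but measure yours by titrating the purified fusion in a CaEGTA buffer kit at pH 7.2 and your imaging temperature. Order that today. Most kits omit magnesium, so add MgCl₂ to about 1 mM free, allowing for EGTA binding. Cytosolic magnesium competes for the sensor's calmodulin, so a magnesium-free Kd could make your concentrations too low.

Resting calcium sits near GCaMP6f's floor, so subtract autofluorescence using untransduced myotubes. If rest is indistinguishable from Rmin, use fura-2 in sensor-free cells, provided you have 340/380 nm excitation.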